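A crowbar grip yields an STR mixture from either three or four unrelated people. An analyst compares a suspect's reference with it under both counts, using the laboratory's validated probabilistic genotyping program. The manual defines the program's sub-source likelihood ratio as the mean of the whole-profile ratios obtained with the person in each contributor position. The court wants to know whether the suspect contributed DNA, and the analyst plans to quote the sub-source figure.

**When can a "sub-source" figure mislead?**

It can mislead when loci are multiplied without tracking contributor position. MaSTR's Simple LR does this and tends to exceed 1 for non-contributors when the count is one too high, so MaSTR users should report its Overall LR.

**Does that happen in this calculation?**

It does not. This program holds position fixed across the profile before averaging, just as the Overall LR does.

**What should the analyst quote?**

She should quote the sub-source LR as planned, mentioning any conclusion that differs between the two counts.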